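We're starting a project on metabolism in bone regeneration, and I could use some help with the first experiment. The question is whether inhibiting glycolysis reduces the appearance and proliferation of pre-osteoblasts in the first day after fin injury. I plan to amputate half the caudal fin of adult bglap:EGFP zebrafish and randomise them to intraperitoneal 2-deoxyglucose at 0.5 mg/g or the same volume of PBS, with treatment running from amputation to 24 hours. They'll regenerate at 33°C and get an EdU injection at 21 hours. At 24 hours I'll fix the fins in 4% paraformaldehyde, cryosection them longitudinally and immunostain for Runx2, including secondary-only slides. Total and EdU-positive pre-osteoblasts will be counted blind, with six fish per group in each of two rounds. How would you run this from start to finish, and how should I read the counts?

The counts depend first on what qualifies as a pre-osteoblast. Runx2 also labels existing osteoblasts, and EGFP persists for some time after they dedifferentiate. The reporter handles this adequately if Runx2-positive, EGFP-negative cells are scored as pre-osteoblasts and double-positive cells are tallied separately, without treating either class as proof of origin.

Timing is the next consideration. At 24 hours there is little blastema, but at 33°C cell-cycle entry should be under way in the stump, so a three-hour EdU pulse should provide a usable control signal. Finally, 2-deoxyglucose can disturb glycosylation or cause general sickness. Overt toxicity can be checked through behaviour and cell death staining, while a second glycolysis inhibitor would later strengthen the mechanistic claim. Neither concern undermines this first comparison.

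The experiment can therefore run as planned. Acclimatise the fish to 33°C, anaesthetise, weigh and amputate, then inject drug or PBS immediately, for example at 10 µL/g using a 50 mg/mL stock. Fix the schedule beforehand, with a matched repeat at 12 hours being reasonable. Give EdU at 21 hours, collect at 24 hours including several stump segments, and fix overnight at 4°C. Decalcify in EDTA, cryoprotect in sucrose and section. Perform the EdU click reaction, then stain for Runx2, GFP and nuclei, since copper can quench native EGFP. Count a fixed region covering the first segment below the cut and any tissue beyond it, averaging comparable sections per fish. Fewer pre-osteoblasts with a lower EdU-positive fraction supports reduced appearance and proliferation. Fewer cells with an unchanged fraction points to impaired formation, recruitment or survival, while unchanged numbers with a lower fraction indicates reduced S-phase entry. No difference means no detectable effect of this regimen by 24 hours.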